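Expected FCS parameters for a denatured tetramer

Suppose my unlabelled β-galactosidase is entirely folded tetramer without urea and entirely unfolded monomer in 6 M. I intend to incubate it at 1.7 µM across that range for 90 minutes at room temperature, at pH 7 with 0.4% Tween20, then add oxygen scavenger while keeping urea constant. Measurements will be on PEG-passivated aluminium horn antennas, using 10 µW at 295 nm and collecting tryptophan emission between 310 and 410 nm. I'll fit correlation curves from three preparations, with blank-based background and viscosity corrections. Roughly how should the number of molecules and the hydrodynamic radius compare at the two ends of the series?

If this gave a wrong answer despite good blanks, I would suspect a change in the protein's own emission, which blanks can't see. Unfolding shifts tryptophan emission from roughly 335 to 350 nm and can alter its yield, but that remains well inside the window, and urea is a poor quencher. Brightness also cancels from the background-corrected correlation amplitude and doesn't set the diffusion time. Each monomer retains nearly forty tryptophans, so it would take severe quenching to lose the correlation, and I expect only noisier curves.

Blanks would also miss bleaching during transit, which would make slow chains look smaller and fewer. With roughly millisecond or shorter transits and oxygen scavenging, I expect this to be modest, and a measurement at half power would check it.

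Each tetramer releases four chains, so I expect the number of molecules to rise about fourfold in 6 M urea. The hydrodynamic radius should also rise, because a coil of about 1,020 residues is larger than the compact tetramer. My rough estimates are 6–7 nm folded and 10–12 nm unfolded, an increase of 1.5 to 2 times after correcting for the roughly 1.4-fold higher viscosity.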